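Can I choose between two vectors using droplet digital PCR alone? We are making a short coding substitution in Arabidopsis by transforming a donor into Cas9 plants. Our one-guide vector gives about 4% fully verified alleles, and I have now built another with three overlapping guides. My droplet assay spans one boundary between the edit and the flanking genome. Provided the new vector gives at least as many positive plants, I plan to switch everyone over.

No, because your droplets measure only one junction. With an already efficient guide, added cassettes can leave cutting and junction positives unchanged while precise alleles fall severalfold. Keep the one-guide vector, and save multiple cassettes for sites where single guides do badly. Evidence is sparse and experience differs among labs, so check by transforming both vectors together. Amplify with primers outside both arms, sequence the full-length product to confirm the substitution, and compare precise counts using Fisher's exact test. Switch only if those counts improve.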